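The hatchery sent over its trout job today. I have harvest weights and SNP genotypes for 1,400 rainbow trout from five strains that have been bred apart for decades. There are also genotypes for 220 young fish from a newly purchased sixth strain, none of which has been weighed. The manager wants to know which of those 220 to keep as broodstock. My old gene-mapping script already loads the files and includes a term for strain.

That strain term should go. Differences between strains can help estimate effects of alleles segregating among the newcomers, so absorbing them usually worsens even the within-strain ranking. Fixed principal components occasionally do far more damage. I'll fit genomic BLUP to design-adjusted weights, y = μ + u + e, with genomic relationships covering all six strains, and rank on predicted u. Random cross-validation would hide the penalty. Since published findings vary, I'll withhold each weighed strain in turn, correlate predictions with weights inside it, and add structure terms only for consistent gains.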